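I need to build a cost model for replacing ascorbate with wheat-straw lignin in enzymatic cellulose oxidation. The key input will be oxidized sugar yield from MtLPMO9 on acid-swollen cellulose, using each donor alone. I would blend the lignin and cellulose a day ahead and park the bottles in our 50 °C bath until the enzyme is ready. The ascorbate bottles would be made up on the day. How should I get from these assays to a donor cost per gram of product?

First change the lignin bottles so that unsoaked lignin and MtLPMO9 enter the cellulose together. A day in that bath before enzyme addition cuts the yield from this mixture, even with all its contents retained, which would inflate lignin's apparent cost. Since results are mixed across labs, compare three parked bottles with three freshly assembled ones, using blanks without enzyme and equal time after dosing. Then divide donor cost per bottle by grams of blank-corrected product. Enter the freshly assembled yield in your model unless parking matches or improves it.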